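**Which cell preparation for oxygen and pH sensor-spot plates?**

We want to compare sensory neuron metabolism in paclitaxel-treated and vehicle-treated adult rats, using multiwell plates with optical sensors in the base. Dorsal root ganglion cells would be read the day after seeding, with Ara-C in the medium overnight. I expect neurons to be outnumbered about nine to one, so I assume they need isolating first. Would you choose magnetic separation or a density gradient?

**Best answer:** You may need neither. In metabolic flux assays of this preparation, taking away most neurons leaves little oxygen consumption and little acidification. The head count is a poor guide to either signal, and you can check that cheaply on your own sensors.

Set aside a few wells from every rat. Soon after the cells go in, flush those wells several times with medium. Neurons hold on to plastic less tightly than the other cells, so most will come away. Next day, record both rates alongside unflushed wells on the same plate, and use NeuN with DAPI to count neurons and all nuclei.

For each readout, divide the flushed-well rate by its number of non-neuronal cells, then multiply by the number in an unflushed well. That figure, as a fraction of the unflushed rate, approximates the non-neuronal share. Work it out for both treatment groups, because paclitaxel might alter glial metabolism while leaving cell proportions alone.

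Begin with unseparated cells, and buy separation supplies only if that share is large enough to explain the paclitaxel effect.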